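A gene editor would naturally assume that a permanent, harmless edit keeps its frequency. After delivery with polyethylenimine, however, the edited fraction can fall, probably because edited cells received the most toxic reagent and their neighbours outgrow them.

Integrated HIV reporter DNA is also permanent, yet copies per cell decline in dividing primary T cells. Those expressing viral genes probably fall behind. In each case, proliferation dilutes the cells being tracked.

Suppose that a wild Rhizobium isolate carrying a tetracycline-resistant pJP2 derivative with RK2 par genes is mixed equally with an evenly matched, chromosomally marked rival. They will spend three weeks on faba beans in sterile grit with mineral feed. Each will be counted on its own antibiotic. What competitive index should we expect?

This readout also follows a dispensable trait through growth, during which cells without it can gain ground.

| Role | Editing | HIV | Roots |
|---|---|---|---|
| Tracked | Edit | Viral copies | Plasmid |
| Gaining | Unedited cells | Non-expressing cells | Plasmid-free cells |

Here the label itself can disappear. The index will equal the fraction retaining it, so half retention gives 0.5 and a false impression of weakness.

Some wild Rhizobium isolates readily lose pJP2 derivatives despite par, so expect 1 only if this one is stable. Grow it alone without antibiotic for 20 generations, and separately on beans for three weeks. Plate nonselectively and patch at least 100 colonies onto tetracycline. If any substantial loss appears, count its marker-free cells in the mixture by strain-specific PCR.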